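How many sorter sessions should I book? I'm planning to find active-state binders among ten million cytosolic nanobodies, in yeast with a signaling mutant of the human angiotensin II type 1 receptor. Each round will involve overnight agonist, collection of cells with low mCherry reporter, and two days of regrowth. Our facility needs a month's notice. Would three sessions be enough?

Best answer. Your count assumes that a competitor must reduce total activity. When it is made alongside its target, though, it can also help more target mature and arrive, and that gain may win. Here, better receptor delivery would make good binders bright, so each extra round would deplete them further.

For this receptor, active-state nanobodies can give two to over ten times the control response without affecting baseline, probably through chaperoning. Some other pairs inhibit, so direction has to be measured.

Book a pilot first, comparing known binders with an irrelevant nanobody at zero and maximal agonist. If they enhance, schedule bright sorts with agonist, gated loosely enough to retain twofold enhancers, plus an agonist-free sort for cells at control baseline. Estimate the rounds from the pilot's enrichment, and reserve a spare, since this scheme has no track record with libraries.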